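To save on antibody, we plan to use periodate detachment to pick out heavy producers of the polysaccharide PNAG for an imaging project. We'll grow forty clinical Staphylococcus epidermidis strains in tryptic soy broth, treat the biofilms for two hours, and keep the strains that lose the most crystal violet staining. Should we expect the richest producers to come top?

You're using ease of destruction as a measure of abundance. That can fail when the treatment modifies a material without taking it apart, since a sample full of it may then score like one with none.

Periodate can spare the biofilms of even heavy PNAG producers, probably because the oxidised chains remain unbroken. Some of your best strains could therefore come last and be discarded. I can't say how many, as certain labs find every tested biofilm sensitive.

Don't reject a strain for resisting periodate, even if a control strain detaches. Protease sensitivity wouldn't justify rejection either, since biofilms can need both protein and PNAG. Check your collection with parallel wells of dispersin B, which cuts PNAG, at 20 µg/ml for 30 minutes at 30°C, against buffer. That tests dependence rather than quantity, so shortlist the strains it removes and spend your antibody on dot blots of those.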